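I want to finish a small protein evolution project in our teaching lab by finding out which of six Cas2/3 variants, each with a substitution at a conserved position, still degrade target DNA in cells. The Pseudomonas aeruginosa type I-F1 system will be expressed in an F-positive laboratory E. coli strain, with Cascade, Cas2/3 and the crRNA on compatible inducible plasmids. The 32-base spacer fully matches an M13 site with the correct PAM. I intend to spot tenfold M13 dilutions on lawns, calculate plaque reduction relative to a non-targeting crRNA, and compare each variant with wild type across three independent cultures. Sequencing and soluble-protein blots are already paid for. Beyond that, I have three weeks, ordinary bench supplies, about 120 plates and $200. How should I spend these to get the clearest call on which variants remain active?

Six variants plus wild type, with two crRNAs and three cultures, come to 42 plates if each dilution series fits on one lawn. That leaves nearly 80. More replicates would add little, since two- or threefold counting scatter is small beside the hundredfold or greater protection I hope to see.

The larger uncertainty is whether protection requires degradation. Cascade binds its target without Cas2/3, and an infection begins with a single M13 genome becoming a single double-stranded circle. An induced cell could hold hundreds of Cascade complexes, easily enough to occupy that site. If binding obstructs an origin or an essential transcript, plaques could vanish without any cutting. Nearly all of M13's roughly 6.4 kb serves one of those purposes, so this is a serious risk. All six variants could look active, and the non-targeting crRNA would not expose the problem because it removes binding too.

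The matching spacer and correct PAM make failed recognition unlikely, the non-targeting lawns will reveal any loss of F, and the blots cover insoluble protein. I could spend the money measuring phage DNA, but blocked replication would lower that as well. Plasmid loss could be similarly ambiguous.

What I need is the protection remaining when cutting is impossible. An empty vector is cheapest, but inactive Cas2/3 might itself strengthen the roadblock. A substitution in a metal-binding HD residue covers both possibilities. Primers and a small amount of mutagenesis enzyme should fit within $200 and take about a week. But a baseline helps only if wild type can rise above it, so which assay is likelier to leave that room? If binding already abolishes plaques, cutting has nothing to add. A multicopy plasmid can be somewhat hindered and still support a colony, whereas destroying it removes the resistance. Any partial effect of binding there can be measured with the dead control, which resolves the ambiguity about plasmid loss.

I will therefore make transformation my main assay. While building the control in week one, I will clone two annealed oligos containing the protospacer and PAM into a compatible plasmid, away from its origin and marker. Each of the eight targeting strains then receives target and non-target plasmid separately, with dilutions spotted under induction and selection for all plasmids. Three independent experiments use 48 plates and leave week three for repeats.

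I will compare the ratios of non-target to target colonies. As long as the gap between wild type and the dead control clearly exceeds the scatter, variants that reproducibly beat the dead control count as active.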